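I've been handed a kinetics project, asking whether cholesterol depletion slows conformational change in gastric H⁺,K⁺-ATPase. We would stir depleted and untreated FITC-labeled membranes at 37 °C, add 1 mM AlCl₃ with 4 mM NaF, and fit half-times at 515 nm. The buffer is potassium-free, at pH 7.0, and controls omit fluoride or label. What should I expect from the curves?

The trigger shares a solution with the probe that times the response. Anything that changes a probe's efficiency writes itself into the record, whether or not the target responds. I remember that a PEG-PEI polymer coat darkens fluorescein-labeled silica, possibly through local acidity, making the particles seem scarcer than they are.

My chemistry may be different, but aluminum fluoride at this concentration also darkens its reporter, perhaps by reacting with it. I expect a big drop in untreated membranes, and probably in depleted ones. Since real conformational signals are only 7–8%, I could end up timing the quenching twice and declaring cholesterol irrelevant. Controls without fluoride or without dye couldn't show this.

I won't treat this apparently nonspecific quenching as domain movement, and I'll leave the aluminum state to radiolabeled antagonist binding. Instead I'll time true E2P formation with 5 mM MgCl₂ and 5 mM phosphate. Untreated membranes should brighten about 8%, with a half-time near 20 seconds. In both preparations, I'll compare that reference with 1 mM BeSO₄ plus 4 mM NaF, normally a rise within seconds, and 5 mM MgCl₂ plus 10 mM NaF, normally a fall with a 70-second half-time.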